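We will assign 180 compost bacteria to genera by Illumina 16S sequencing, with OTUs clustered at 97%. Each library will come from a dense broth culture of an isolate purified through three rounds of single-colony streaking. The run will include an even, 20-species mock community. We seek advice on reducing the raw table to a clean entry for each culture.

Review: Reagent DNA is the customary concern, but dense cultures will swamp it.

The obvious method is to raise an abundance cutoff until the mock shows 20 OTUs. A threshold fitted to strong positives can reject weak ones, much as demanding the usual band shift on a prion blot misses real contamination on steel. In whole compost, such a cutoff would risk erasing many scarce species while leaving the mock intact.

That loss requires scarce true members, however, and your libraries come from purified isolates. The organism you want will dominate each one, far exceeding any member's share of the mock.

Go ahead with mock calibration. Find the lowest within-sample percentage that clears the mock's surplus while keeping its 20 members. Apply that percentage to each library, and assign the genus from the dominant OTU.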